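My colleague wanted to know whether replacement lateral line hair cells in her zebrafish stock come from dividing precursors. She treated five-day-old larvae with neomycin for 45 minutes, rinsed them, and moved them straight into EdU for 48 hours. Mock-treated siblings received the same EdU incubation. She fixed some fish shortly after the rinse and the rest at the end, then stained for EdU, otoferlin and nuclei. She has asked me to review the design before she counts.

The design is sound, and she should count as planned. Supplying EdU only during recovery becomes a concern when damage is prolonged, as with 24 hours of gentamicin. Precursors can then probably finish replicating their DNA before the label arrives, leaving their daughters unmarked. Her treatment lasted 45 minutes. The proliferative peak, roughly 12 to 21 hours after injury, falls well inside her EdU incubation.

She should score cells positive for both EdU and otoferlin through confocal stacks, choosing the same neuromasts in each fish and calculating one average per larva. The mock-treated siblings will have some labeled hair cells from ordinary growth, so the quantity of interest is the excess in the neomycin group. Subtracting the mean hair cell count of the treated fish fixed early from the final counts will give her a separate estimate of regrowth. If hair cells have returned and labeling clearly exceeds that of controls, she can conclude that dividing precursors contributed to their replacement.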